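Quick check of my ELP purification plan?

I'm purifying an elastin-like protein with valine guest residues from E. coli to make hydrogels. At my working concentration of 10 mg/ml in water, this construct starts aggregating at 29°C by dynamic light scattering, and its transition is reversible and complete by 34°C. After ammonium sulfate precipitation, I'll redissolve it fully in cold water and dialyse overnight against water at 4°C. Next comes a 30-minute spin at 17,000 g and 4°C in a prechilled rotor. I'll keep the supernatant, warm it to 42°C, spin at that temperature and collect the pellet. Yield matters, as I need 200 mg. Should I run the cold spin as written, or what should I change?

The cold spin would cost you yield if the protein were aggregated when it went into the rotor, since you would then discard it with the debris. Your measured onset is 29°C, which puts the spin 25 degrees below it. The transition is reversible and you are redissolving the precipitate fully, so there is little reason to expect leftover aggregates from the previous step.

Salt is the most plausible way to lose that margin, because ammonium sulfate strongly lowers the transition temperature. However, the carryover is diluted when you redissolve the pellet and then reduced further by overnight dialysis. If the protein dissolves in the cold when that salt is at its highest, removing salt should only move it further from aggregation.

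Concentration also shifts the transition, and your dialysate may not be exactly 10 mg/ml. That dependence is roughly logarithmic, though, so being a few times more concentrated should cost you a few degrees, far short of 25. Your 200 mg would occupy only 20 ml at the working concentration, so the target does not force you into an unusually concentrated solution. Warming during the run is similarly unconvincing with a prechilled rotor in a refrigerated centrifuge, and 17,000 g for 30 minutes will not appreciably sediment dissolved chains.

At the other end, you need the protein to come down when warmed. Spinning at 42°C puts you eight degrees above completion of the transition, measured in water, which is essentially the solvent you will have after dialysis. That allows for modest dilution, and holding the temperature during the spin prevents the pellet from redissolving. The cold step meanwhile removes insoluble contaminants that would otherwise join that pellet.

Run the cold spin as written, keep the supernatant, and continue to your 42°C spin. I am confident that the protein will stay in solution at 4°C, and nothing in your plan needs changing.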